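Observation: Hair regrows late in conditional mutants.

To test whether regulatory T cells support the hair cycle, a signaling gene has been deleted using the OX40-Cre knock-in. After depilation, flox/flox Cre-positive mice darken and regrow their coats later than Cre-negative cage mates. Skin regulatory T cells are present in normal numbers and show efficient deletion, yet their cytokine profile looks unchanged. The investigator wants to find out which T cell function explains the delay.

Such results can arise because this driver deletes within the hair follicles and epidermis themselves, with no injury or inflammation needed. The animals are effectively double knockouts, in T cells and keratinocytes, and their Cre-negative cage mates differ from them in both compartments.

Locate the defect before searching for a T cell mechanism.

1. View a Rosa26 reporter in sections of undepilated Cre-positive skin. A negative OX40 antibody stain excludes nothing.
2. Quantify loss of your floxed allele in purified keratinocytes. Few alleles have been examined, and yours may be more or less sensitive.
3. Rebuild irradiated, Cre-negative congenic mice with mutant marrow, or with marrow carrying Cre and wild-type target alleles. Choose Rag-deficient recipients if leftover host regulatory cells might compensate.
4. In parallel, rebuild mutant and control mice with wild-type marrow.
5. After eight to twelve weeks, verify engraftment and depilate.

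A delay that travels with mutant marrow supports an immune cause, which purified T cell transfer can narrow down. A delay that stays with the mutant recipient implicates the follicle or epidermis.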